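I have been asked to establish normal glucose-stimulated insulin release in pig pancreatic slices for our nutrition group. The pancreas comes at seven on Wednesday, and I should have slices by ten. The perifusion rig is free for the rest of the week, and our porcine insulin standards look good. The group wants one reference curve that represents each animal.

A Wednesday curve could make a healthy pig look like a poor responder. Cutting temporarily dampens the glucose response in human slices, and a few hours of washing do not seem to restore it. I will give mine about 24 hours in gas-permeable dishes, so their cores stay oxygenated, then wash and perifuse on Thursday.

The human evidence is limited, and pigs may differ. I will therefore also run neighboring slices on Wednesday, divide each trace by its mean basal insulin, and compare areas within each animal before fixing our schedule.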